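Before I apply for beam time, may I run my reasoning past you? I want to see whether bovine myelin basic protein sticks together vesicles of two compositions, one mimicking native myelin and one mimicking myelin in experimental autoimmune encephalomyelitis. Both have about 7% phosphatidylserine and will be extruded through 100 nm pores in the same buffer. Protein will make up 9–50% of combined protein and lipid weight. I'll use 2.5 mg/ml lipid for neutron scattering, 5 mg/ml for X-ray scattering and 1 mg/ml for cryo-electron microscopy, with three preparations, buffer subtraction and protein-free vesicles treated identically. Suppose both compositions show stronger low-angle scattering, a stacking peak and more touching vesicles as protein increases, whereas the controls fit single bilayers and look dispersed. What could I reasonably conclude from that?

Myelin basic protein is strongly positively charged, so it binds membranes containing phosphatidylserine and can hold two bilayer surfaces together. Clusters scatter more at low angles than separate vesicles, bilayers held at a regular spacing give a stacking peak, and cryo-electron microscopy shows the contacts directly. Your three observations would fit together well.

Could the vesicles be touching just because they're crowded? At 1–5 mg/ml, the lipid fills about 0.1–0.5% of the volume. Counting the water inside 100 nm vesicles, that becomes roughly 0.4–2%, so neighbours are typically a few diameters apart. They will collide, but need an attraction to stay together. More decisively, your protein-free vesicles have the same lipid concentration and handling, and they remain dispersed single bilayers. Even the highest protein loading adds less than about half a percent by volume. Crowding doesn't explain it.

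So you could reasonably conclude that the protein makes vesicles of both compositions adhere and form stacked bilayers, increasingly so as more is added. The peak position gives you the repeat distance, as 2π/q, and the images show how the membranes meet. You could also say that the disease-mimicking composition still supports adhesion over this range, while any ranking of the two would come from comparing them quantitatively at matched protein fractions. That is sound reasoning to put in the beam time application.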